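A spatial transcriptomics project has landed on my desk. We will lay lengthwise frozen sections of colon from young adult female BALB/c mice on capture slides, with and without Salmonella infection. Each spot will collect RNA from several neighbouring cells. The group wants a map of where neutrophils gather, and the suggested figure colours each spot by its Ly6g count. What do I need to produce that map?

I need different genes. Distal colonocytes in these mice are rich in their own Ly6g RNA even before infection, so the suggested figure would paint healthy distal mucosa as a neutrophil hotspot. Within a mixed spot, I cannot tell which cell supplied that transcript.

Csf3r and Cxcr2 give me independent evidence of neutrophils, while Epcam, Krt8 and Krt18 show where the lining runs. I'll plot the neutrophil pair over that epithelial outline, and mark recruitment where the pair rises above the corresponding region of uninfected colon.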